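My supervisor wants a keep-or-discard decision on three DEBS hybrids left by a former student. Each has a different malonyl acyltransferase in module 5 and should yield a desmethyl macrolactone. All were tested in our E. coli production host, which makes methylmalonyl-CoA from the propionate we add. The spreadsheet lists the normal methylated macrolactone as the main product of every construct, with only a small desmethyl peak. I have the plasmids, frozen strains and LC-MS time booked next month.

The usual approach would be to treat those peak ratios as specificities and discard all three, but that confuses what a module prefers with what it is offered. These cells have methylmalonyl-CoA boosted by the feed and very little malonyl-CoA, especially in stationary phase. Even a good swap could look this bad. I am marking all three as undetermined.

My retest needs MatC to bring malonate in and MatB to turn it into malonyl-CoA. Each construct goes into hosts with and without those genes, and each host gets flasks with and without 20 mM neutralized sodium malonate. All flasks keep 20 mM propionate for the remaining modules. I will induce with 0.1 mM IPTG at an OD600 of 0.6 and allow six days at 18 °C.

The decision will rest on desmethyl titre and product ratio in the supplemented matBC flasks. Ratios can swing a hundredfold or more, although my domains may differ. For any flat response, I will confirm the malonyl-CoA increase by LC-MS before discarding the construct.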